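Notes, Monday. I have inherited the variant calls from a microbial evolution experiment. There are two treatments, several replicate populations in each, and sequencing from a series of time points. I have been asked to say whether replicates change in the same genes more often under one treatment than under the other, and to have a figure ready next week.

My instinct is to pool everything and compute Jaccard similarity, shared genes over genes hit in either population. But what enters that denominator? Any private gene with a mutation glimpsed once does, so a treatment rich in such blips would look less parallel. A frequency floor would let the tall blips through, and subtracting chance overlap would remove none.

So I need two panels. After dropping ancestral, synonymous and rare calls, I will count time points per mutation per population, and only then collapse to genes. One panel gets everything, and the other gets mutations seen at least twice, fixed or not. Each gets a treatment difference in mean similarity, tested by shuffling population labels.

I also want the number of discarded genes plotted against treatment, depth and batch. If the less similar treatment sheds more and the gap closes, blips are the likely explanation. My claims about lasting change will come from the second panel, though sparse sampling could cost me real adaptation. I will also try restoring abundant mutations that debut in the last sample.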